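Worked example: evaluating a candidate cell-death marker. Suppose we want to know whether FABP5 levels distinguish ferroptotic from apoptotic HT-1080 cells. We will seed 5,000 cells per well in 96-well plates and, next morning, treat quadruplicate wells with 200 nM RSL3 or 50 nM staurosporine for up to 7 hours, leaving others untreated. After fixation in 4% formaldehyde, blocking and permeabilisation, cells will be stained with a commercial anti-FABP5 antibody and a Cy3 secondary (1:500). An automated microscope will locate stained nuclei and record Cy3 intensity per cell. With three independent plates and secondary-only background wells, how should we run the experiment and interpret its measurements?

If this experiment misled despite clean secondary-only wells, the likeliest cause would be which cells were measured. Dying cells detach, and ruptured ones leak small soluble proteins such as FABP5. This could dominate late RSL3 wells, but should matter little before rupture, and falling nuclear counts would reveal the detachment.

Shape is another possibility. Rounding concentrates unchanged protein into fewer pixels, so halving the area could roughly double mean intensity. Integrated whole-cell intensity largely removes that effect.

Finally, 50 nM staurosporine might produce little apoptosis by seven hours. This is plausible enough to check, since a difference could otherwise reflect only stage of death.

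The design is workable as a time course. Fix at roughly 0, 1, 3, 5 and 7 hours, wash gently, keep exposure constant, and record background-subtracted integrated Cy3, cell area and cell count. Confirm ferroptosis by ferrostatin-1 rescue and apoptosis by cleaved caspase-3, extending staurosporine treatment if needed, and summarise each plate separately. A FABP5 rise in intact RSL3-treated cells that is prevented by ferrostatin-1 and absent from confirmed apoptotic cells would support FABP5 staining as a discriminator under these conditions. Changes appearing only after heavy cell loss would not.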